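In paraformaldehyde-fixed whole-mount mouse oocytes and two-cell embryos, overnight primary antibody incubation gives some cytoplasmic lattice proteins a false cortical ring. Expect mostly cortical signal and a faint interior, whereas one hour at room temperature stains throughout the cytoplasm. In oocytes, even waiting overnight in buffer before staining can produce the ring. Prompt, short staining is your best bet, but results differ between labs, so check it in your own setup.

In oocytes, time matters more than temperature. The likely reason is that incompletely fixed protein moves outward, although interior protein may instead leach out or become inaccessible.

Complete these steps in one day.

1. Fix fresh cells in 4% paraformaldehyde for 30 minutes, wash, and permeabilize in 0.5% Triton X-100 for 30 minutes.
2. Wash three times for five minutes in PBS containing 1% BSA and 0.5% normal goat serum.
3. Incubate with primary antibody for one hour at room temperature.
4. Wash, apply secondary antibody for one hour at room temperature, wash again, and mount.

If you are adopting this protocol or interpreting a ring, split one fixed batch into prompt one-hour staining, overnight buffer followed by one-hour staining, and overnight staining, then image at identical settings. A ring only in overnight groups calls for prompt staining, no ring means either schedule works, and a ring after prompt staining calls for sections.

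Confirm any cortical enrichment in paraffin sections or cryosections, which expose the interior directly to antibody. Expect signal throughout the cytoplasm there. If long incubation is unavoidable, fixing in 10% neutral buffered formalin is workable, but expect partial interior signal that varies by protein. Neither is a like-for-like comparison with paraformaldehyde-fixed whole mounts, because processing or batch differences could also affect the pattern.

The artifact holds for PADI6 and MATER in CD1 mouse germinal vesicle oocytes and two-cell embryos. For the first protein in oocytes, an overnight buffer hold at 4 °C creates the ring before primary staining but preserves the pattern afterward, so place any pause after step 3. Check before relying on that pause for the second protein or embryos, and before trusting overnight staining with other lattice proteins, antibodies or species. Overnight staining remains reasonable for tubulin and lipid droplets in oocytes, so a normal-looking co-stain cannot rule out the artifact. Mild apical enrichment in two-cell embryos may be real, because lattices are denser there.

By default, fix and stain on the same day, with one hour in primary antibody at room temperature.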